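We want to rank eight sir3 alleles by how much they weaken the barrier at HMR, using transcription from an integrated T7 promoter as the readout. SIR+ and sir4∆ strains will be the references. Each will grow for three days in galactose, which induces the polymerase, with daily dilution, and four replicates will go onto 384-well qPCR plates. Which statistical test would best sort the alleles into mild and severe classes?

The test matters less than the fact that your ranking rests on one observation, made days after the process begins. Differences that are wide at first can close over such a period. In MRI tracing of mouse brain, some regions take up manganese within hours and then fade, probably through clearance, so a next-day scan undersells them beside regions that are still brightening.

Your alleles are like those regions, and three days of induction will squeeze the scale on which you compare them. Wild-type HMR represses T7 polymerase some 200-fold at two hours, but leaks until only about 2.5-fold remains in galactose-grown cells. All eight alleles would be crowded into that narrow range, and a serious defect could pass as insignificant. They might also leak at different rates, which would need checking.

Pre-grow everything in 2% raffinose, and add galactose to 2% at OD600 0.7. Pilot the two references at 0, 0.5, 1, 2, 4 and 8 hours, confirming that at two hours sir4∆ is strong and SIR+ is near baseline. Then stagger the panel's inductions so that every culture gets that same exposure, and compare log fold repression by analysis of variance.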